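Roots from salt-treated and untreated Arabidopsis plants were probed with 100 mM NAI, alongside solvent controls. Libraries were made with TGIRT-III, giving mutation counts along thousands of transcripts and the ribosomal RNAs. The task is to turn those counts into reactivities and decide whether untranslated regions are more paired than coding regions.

Most people would first subtract background and put all bases on one scale. Consider what that assumes.

A probe-induced mutation requires an adduct to form and the enzyme to misread it. Approximately,

increase = treated rate − control rate = f × m × c,

where f is local flexibility, m is that base's modification efficiency, and c is the chance that its adduct becomes a mutation.

One scale works only if m × c is similar across bases. With NAI and TGIRT-III, provisionally expect it to be smallest for adenine, despite adenine's strength in other SHAPE protocols. Strong stop-based signals hint at low c, but mutation rates cannot separate the factors.

It follows that a region's average can fall with adenine content even when pairing is unchanged.

To isolate this effect, hold f roughly constant by selecting accessible, unpaired rRNA sites with at least 1,000 reads in both libraries. Calculate

R = mean increase at A / mean increase at C, G and U.

Measure R yourself, because the expectation rests on a single protocol. If it stays below one across replicates, accept regional differences only when they survive excluding adenines.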